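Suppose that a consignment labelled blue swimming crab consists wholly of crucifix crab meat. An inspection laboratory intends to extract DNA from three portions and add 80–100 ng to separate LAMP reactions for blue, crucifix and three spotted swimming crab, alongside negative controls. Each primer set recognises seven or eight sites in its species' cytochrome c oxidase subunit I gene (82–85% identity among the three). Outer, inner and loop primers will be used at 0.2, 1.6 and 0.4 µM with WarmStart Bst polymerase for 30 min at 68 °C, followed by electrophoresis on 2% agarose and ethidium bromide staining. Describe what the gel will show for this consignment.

A crucifix crab COI molecule leaves the extraction with a great many identical copies, because muscle is rich in mitochondria. While it waits in the assembled reaction, little happens to it. The DNA is stable, and the WarmStart polymerase is held inactive, so primers that pair loosely at room temperature are not appreciably extended.

At 68 °C the enzyme becomes active. In the crucifix tube, matching inner primers invade the briefly opening duplex, outer primers displace the new strands, and these fold into self-priming dumbbells. Loop primers accelerate the copying, and within 30 minutes the sequence has become abundant concatemers of many lengths.

In the other two tubes, the same molecule meets primers made for its relatives. Could they copy it too? At 82–85% identity, a typical 20-base site carries roughly three or four mismatches, which make pairing very unstable at this temperature. An occasional extension achieves little, because exponential LAMP needs six core sites to work together. Nearly all would have to be unusually conserved, which is unlikely in primers chosen to distinguish these species. The template therefore remains essentially uncopied.

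The products stay intact during cooling and loading. Opening positive tubes can spread amplicons to future reactions, but these reactions have already finished, and a stray trace would be too little to see.

For all three portions, the gel should show a bright, ladder-like series of bands, running upward into a smear, in the crucifix crab lanes only. The blue swimming crab, three spotted swimming crab and negative control lanes should have no ladder, with at most a faint primer haze near the front. This pattern identifies the sampled meat as crucifix crab and shows that the consignment is mislabelled.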